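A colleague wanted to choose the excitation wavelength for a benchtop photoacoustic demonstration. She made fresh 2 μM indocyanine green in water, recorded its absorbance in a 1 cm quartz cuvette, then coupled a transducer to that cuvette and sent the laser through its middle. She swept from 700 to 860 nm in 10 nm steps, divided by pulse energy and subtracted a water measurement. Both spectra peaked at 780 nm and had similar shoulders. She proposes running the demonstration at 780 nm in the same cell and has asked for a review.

Her choice is sound. A container can alter this dye's spectrum when an aqueous solution sits in narrow PTFE tubing, where there is a great deal of wall per volume and the dye adsorbs and appears to aggregate. She measured the bulk liquid in a wide quartz cuvette, and both instruments examined the same sample in the same vessel. There is no PTFE wall to account for, so the usual processing is appropriate.

The procedure can go into the demonstration notes as follows.

1. Prepare the solution on the day and shield it from light, because ICG degrades in water.
2. Record its absorbance against a water blank. At this low concentration, the beam is only moderately attenuated on its way through the cell.
3. Fix the cuvette, beam and transducer in position, so that geometry and acoustic coupling stay constant throughout the sweep.
4. Collect several pulses at each wavelength. Divide each trace by its own pulse energy before averaging, since laser output varies between shots and across the tuning range.
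5. Repeat with water in the cell, using the same settings, and subtract that averaged trace from the dye trace. This gives S(λ) = p_dye(λ)/E_dye(λ) − p_water(λ)/E_water(λ), where p is the acoustic signal and E is pulse energy.
6. Read the amplitude in the same time window at every wavelength, choosing the window in which sound arrives from the illuminated liquid.
7. Scale the photoacoustic and absorbance curves to their maxima, overlay them and select the peak wavelength.

Her curves agree in both peak and shoulder, and 780 nm is where dilute aqueous ICG should absorb most strongly. The 10 nm spacing limits how precisely she can locate the maximum, but the band is broad enough that this will not affect the demonstration. She can go ahead at 780 nm.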